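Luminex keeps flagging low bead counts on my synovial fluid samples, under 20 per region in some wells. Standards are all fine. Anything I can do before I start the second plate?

Yes, treat the samples with hyaluronidase and spin them hard. With good standards, the likeliest cause is hyaluronan making the fluid viscous and trapping beads, followed by fibrin or debris.

A reasonable starting point is to mix the fluid 1:1 with hyaluronidase at 2 to 4 mg/mL in PBS for 30 to 60 minutes at 37°C. Spin at 10,000 to 16,000 g for 10 minutes and take the clear liquid, avoiding the pellet and any fat. If it still strings from the tip, digest longer or dilute another twofold in assay diluent. Treat every sample alike, account for the dilution, and include an enzyme blank and a treated kit control to check for interference.

Clean the probe and check its height, since the first plate may have left a partial clog. Low counts that follow particular samples suggest the fluid, while counts falling in read order suggest the probe. Vortex the beads well, allow 60 to 90 seconds on the magnet at each wash, and shake for five minutes before reading.

If you have spare beads, try two of your worst samples first. You can also resuspend and reread the first plate, but rerun wells that remain below about 35 beads per region, and repeat a few good samples with digestion before combining data across plates.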